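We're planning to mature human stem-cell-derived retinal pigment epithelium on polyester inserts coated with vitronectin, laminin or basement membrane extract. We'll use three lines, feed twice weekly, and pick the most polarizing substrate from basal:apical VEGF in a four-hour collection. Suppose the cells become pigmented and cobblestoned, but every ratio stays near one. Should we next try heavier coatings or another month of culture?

Before trying either, consider that you would be judging the cells' orientation from a brief accumulation of their product, with an added layer covering just one exit. Such a layer may bind or slow what passes through it, and a difference that builds gradually may not yet be visible. A strongly directional source can then appear even-handed.

In porcine cultures, four-hour VEGF ratios on coated inserts can be flat or reversed while the cells are correctly polarized. Retention in the coating and slow apical clearance are possible, untested reasons. For your human lines this is only a suspicion, but if it applies, you could spend a month repairing healthy cultures, or select whichever substrate lets the most VEGF through.

Check by locating a membrane marker. Fix inserts in 4% paraformaldehyde for 30 minutes, pass them through 10% and 20% sucrose for 30 minutes each, and leave them in 30% overnight at 4 °C. Cut 10 µm frozen cross-sections and stain bestrophin-1. If the cells are polarized, basolateral intensity per area divided by apical intensity per area should exceed one. Rank substrates by that index across all three lines. You can add a volume-corrected, 24-hour VEGF collection for support, but don't let it overrule localization.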